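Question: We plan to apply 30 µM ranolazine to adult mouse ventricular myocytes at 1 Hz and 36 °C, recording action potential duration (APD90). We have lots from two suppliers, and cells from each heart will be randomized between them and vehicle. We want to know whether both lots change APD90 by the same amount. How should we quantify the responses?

Best answer: Differences between cell isolations would be most people's concern, but randomizing within hearts covers that.

You will be measuring a blocker's effect on an outcome shaped by several processes. Such responses include any secondary actions, which causes trouble when the total is attributed to one target. In your conditions ranolazine prolongs APD90 despite inhibiting late sodium current, presumably through other currents, whereas the more selective eleclazine shortens it. Ranolazine would therefore mislead you about late current's role.

Your question makes no such attribution, though. Every action of the drug belongs in the response you are comparing, and equivalent lots should give equivalent prolongation.

Use the standard calculation, 100 × (drug APD90 − baseline APD90)/baseline APD90, for each cell. Set an acceptable difference beforehand, account for cells sharing a heart, and see whether the confidence interval between lots falls within that margin.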